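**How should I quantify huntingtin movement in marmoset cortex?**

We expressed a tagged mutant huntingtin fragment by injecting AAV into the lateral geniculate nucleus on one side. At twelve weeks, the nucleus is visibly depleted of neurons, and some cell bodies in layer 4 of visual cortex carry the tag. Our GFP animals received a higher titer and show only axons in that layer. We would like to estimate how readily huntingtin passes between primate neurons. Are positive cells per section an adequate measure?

**Best answer:** The customary approach is to count those cells and cite the GFP animals as proof that the vector stayed put, but that control only describes intact axons. Yours are degenerating. Vector transported to the terminals may be freed as they die and enter cortical neurons, which then express huntingtin themselves. That is a leading explanation for your entire count, and extra GFP titer in a healthy pathway does nothing to weaken it.

I would work through the following steps.

1. Identify one dose that kills geniculate neurons and one that spares them. Calculate survival as 100 × injected-side count ÷ opposite-side count. Inspect the terminals with a thalamic input marker such as VGLUT2, because sprouting can make a general synaptic stain look normal.

2. Run both doses beside GFP alone and, most importantly, GFP combined with the damaging dose. Use one capsid, promoter and endpoint, and equalize total particles across the two GFP groups.

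3. Search layer 4 for green cell bodies. If they emerge only when the pathway degenerates, the spread is nonspecific and you should suspect released vector. If a sensitive GFP stain stays negative there while huntingtin appears, transfer of the protein becomes more credible.

4. Probe the positive cells for transgene RNA in situ, and test isolated cortical neurons for vector genomes. A tissue punch would include incoming axons. Finding protein without RNA or genomes supports transfer. Do this even if GFP appears, since vector escape has only indirect support and leaked GFP could be taken up. Your stored tissue may let you begin without more animals.

5. Should you later test a therapy, report geniculate survival with the counts. Protecting the pathway could lower them without affecting huntingtin movement.

Until then, describe cortical neurons containing huntingtin after thalamic degeneration, and say that you cannot tell whether protein or vector crossed.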